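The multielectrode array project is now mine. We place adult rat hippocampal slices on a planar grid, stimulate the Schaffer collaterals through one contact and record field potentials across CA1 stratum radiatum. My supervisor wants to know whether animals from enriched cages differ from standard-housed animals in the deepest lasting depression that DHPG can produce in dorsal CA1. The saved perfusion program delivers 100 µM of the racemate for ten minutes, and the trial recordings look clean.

However many electrodes I record from, that program samples just one point on the concentration curve, and it is only about halfway up. Dorsal long-term depression (LTD) has an EC50 of around 120 µM and needs about 1 mM to level off. If housing changed sensitivity alone, I could mistake that for a changed maximum. Doubling to 200 µM would still leave me on the slope.

So my first job is to rewrite the perfusion schedule. Each slice gets ten minutes of vehicle or of 10, 30, 100, 300, 1,000 or 3,000 µM. All the contacts share a bath, so each concentration needs its own slices.

Next comes ordering enough drug. Every 20 mL at 1 mM uses about 3.7 mg, and I must allow for the tubing. I'll dissolve it straight into saline on the day and check the pH.

I'll cut both groups identically and keep about the first four complete dorsal slices. More ventral tissue is more sensitive and depresses further, which could masquerade as a housing effect.

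On the array, I'll preselect contacts with a clear fibre volley and run stimuli from one to ten times threshold, before the drug and 40 minutes after washout. A straight line through EPSP slope against volley amplitude gives each gradient, and percentage LTD is 100 × (1 − gradient after / gradient before). I'll average the contacts to get one value per slice.

Then I'll fit maximum × C^h / (EC50^h + C^h) to those values, with concentration C and a free h, and use extra sum-of-squares F tests to compare maxima and EC50 values separately.

My expected range has slender support, and perfusion differs between chambers. I won't call anything a maximum unless 1 and 3 mM agree and the fit pins down the plateau. To check for off-target effects up there, I'll watch volley stability and confirm that blocking mGlu1 and mGlu5 together prevents LTD.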